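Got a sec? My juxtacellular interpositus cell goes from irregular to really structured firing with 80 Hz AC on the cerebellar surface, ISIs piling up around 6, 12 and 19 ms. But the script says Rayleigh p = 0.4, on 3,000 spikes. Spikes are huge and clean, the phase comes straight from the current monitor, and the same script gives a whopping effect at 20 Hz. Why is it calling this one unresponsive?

Your cell is almost certainly locked, but firing at two phases of the cycle. The period at 80 Hz is 12.5 ms, so your ISI peaks sit at half, one and one and a half cycles. Rayleigh tests for a single preferred direction, and two similar clusters 180° apart cancel however many spikes you have. At 20 Hz, one cluster presumably dominates.

Plot the phase histogram with about 36 bins, using the raw monitor phase you already have. If you see two opposite peaks, double every phase, wrap to 360° and rerun Rayleigh, which amounts to testing at 160 Hz. I'd expect a tiny p value. Report vector strength or PPC at both the fundamental and the second harmonic. Each polarity may be recruiting different elements upstream, though the histogram alone won't establish that.

If the histogram is flat, plot spike phase against time. Two sloping bands suggest a clock mismatch between the spike and monitor channels, or a rhythm close to 160 Hz that isn't actually locked. Check alignment with a shared sync pulse, and if that's fine, try 70 and 90 Hz on your next cell. A driven cell's shortest ISI peak should move to about 7.1 and 5.6 ms, whereas an intrinsic rhythm won't track the stimulus. With spikes that large, artifact is unlikely, and overlaying raw waveforms from the two phase clusters will settle it.

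For the batch script, use a test that accepts any histogram shape, such as Kuiper's or Watson's U², on every cell and frequency. Get significance from surrogates made by shuffling the ISI order, or from baseline spikes scored against a dummy sine, since successive spikes aren't independent. Shifting the whole train won't work, because that only rotates the phases.

Then rerun your other "unresponsive" cells, especially at the higher frequencies. If they do the same thing, an apparent high-frequency rolloff could partly be an effect of the test.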